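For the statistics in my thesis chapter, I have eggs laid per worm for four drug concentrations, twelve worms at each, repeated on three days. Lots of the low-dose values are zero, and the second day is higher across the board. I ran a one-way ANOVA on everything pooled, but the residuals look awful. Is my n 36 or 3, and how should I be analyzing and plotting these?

You have 36 worms per concentration in three independent experiments, and should report both. Worms are valid units if dosed individually, as in separate wells. If they shared a treated plate, the plate is the unit, giving three per dose.

The pooled ANOVA struggles because it ignores day, and because counts near zero are skewed, with variance rising with the mean.

1. Fit a negative binomial regression with dose and day as factors. In R, use MASS::glm.nb(eggs ~ factor(dose) + factor(day), data = d). Three days are too few to estimate a random day effect well.
2. If worms shared plates, add a random plate effect using glmmTMB.
3. Check simulated residuals with DHARMa. Keep the zeros, which this model often handles without zero inflation. Keep day two as well, and check that its dose trend matches the others.
4. Use emmeans for Dunnett comparisons against your control or lowest dose, reporting fold changes with 95% confidence intervals.
5. Plot every worm as a jittered point against dose, colored by day, with larger symbols for each day's means joined by lines.

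A simpler, conservative alternative is ANOVA on the twelve means with dose and day as factors, square root transformed if needed. It has less power, but is easy to defend and useful if one dose is entirely zeros.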